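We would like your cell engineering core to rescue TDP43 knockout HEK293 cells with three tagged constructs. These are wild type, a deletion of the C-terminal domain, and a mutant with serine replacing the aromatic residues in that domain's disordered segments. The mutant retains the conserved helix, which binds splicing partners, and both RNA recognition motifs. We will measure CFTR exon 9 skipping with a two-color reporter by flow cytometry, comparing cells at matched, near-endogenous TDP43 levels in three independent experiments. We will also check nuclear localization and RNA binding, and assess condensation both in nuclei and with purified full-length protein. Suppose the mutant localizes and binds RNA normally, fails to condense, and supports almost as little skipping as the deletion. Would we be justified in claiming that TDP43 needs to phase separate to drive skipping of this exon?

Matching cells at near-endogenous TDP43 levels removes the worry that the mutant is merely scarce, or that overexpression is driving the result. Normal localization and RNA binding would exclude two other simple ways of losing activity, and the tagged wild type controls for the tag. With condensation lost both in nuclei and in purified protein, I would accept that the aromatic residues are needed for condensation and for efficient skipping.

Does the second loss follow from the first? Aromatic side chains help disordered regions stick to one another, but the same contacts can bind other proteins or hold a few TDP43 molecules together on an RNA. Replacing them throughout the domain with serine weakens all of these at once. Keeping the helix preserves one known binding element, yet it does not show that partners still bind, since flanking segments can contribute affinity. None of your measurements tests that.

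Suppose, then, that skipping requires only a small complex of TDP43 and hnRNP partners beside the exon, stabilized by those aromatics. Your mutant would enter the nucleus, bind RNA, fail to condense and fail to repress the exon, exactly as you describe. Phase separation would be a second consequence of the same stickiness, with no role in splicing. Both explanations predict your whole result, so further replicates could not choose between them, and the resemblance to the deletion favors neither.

Did all those residues have to go in order to stop condensation? Your mutant removes phenylalanines, tryptophans and tyrosine together. Condensation depends on many weak contacts, so losing the most abundant type might suffice, while sparing rarer residues that have another job. Splitting the substitution by residue type would test that.

Which type does what cannot be read from the sequence. Limited experimental evidence indicates that changing only the phenylalanines to serine blocks condensation with little loss of skipping, whereas changing the two tryptophans flanking the helix impairs skipping although droplets still form. How the tryptophans contribute is unknown, but your mutant loses both.

The claim would not be justified. Add a mutant with serine replacing only the phenylalanines in the disordered segments, keeping the tryptophans, tyrosine and helix, and another changing only those two tryptophans. Put both through your condensation assays and the reporter at matched expression. If the first skips the exon without condensing, that argues against a requirement for phase separation however badly the broader mutant performs, although assemblies too small to see would remain possible.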